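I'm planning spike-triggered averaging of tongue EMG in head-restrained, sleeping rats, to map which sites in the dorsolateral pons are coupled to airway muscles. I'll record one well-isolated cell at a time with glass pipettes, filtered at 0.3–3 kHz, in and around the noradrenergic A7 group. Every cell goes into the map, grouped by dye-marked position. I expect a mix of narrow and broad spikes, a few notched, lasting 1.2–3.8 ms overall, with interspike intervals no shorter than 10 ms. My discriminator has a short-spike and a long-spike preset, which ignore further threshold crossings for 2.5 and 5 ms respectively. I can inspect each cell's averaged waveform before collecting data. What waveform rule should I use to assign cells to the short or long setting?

The spikes last 1.2 to 3.8 ms overall, and successive spikes should be at least 10 ms apart. The discriminator registers threshold crossings, so what I need to know is which crossings each preset would admit or conceal.

A notch or late phase can cross threshold a second time. With the 2.5 ms setting, a broad spike could therefore trigger twice, inflating the count and adding a shifted copy of any EMG response to the average. Because broad spikes may cluster among the noradrenergic cells, that error could masquerade as an anatomical difference in coupling.

I could assign cells by averaged duration, but averaging smooths out variable notches, and waveforms can change as the pipette drifts. Sorting would only be worthwhile if the long setting cost the narrow cells something. A 5 ms lockout outlasts the broadest expected spike by at least 1.2 ms and ends 5 ms before the earliest next one. It should count each spike once, whatever its shape.

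Fast bursts during REM sleep would change that, but intervals would have to fall below half the stated minimum, and I have no reason to assume they will. A neighbouring unit or movement artefact could trigger the lockout and hide a real spike, although good isolation and head restraint should make that rare. Filter ringing should be small by 5 ms. Nor does the longer lockout delay the trigger or blank the EMG, so short-latency coupling remains visible. Since every cell is mapped by dye position, the analysis needs no waveform classes either.

I would use no waveform rule and put every cell on the long, 5 ms preset. During the inspection already available, I would simply confirm that the waveform has settled below threshold within 5 ms of its first crossing. Provided the durations and intervals are roughly as expected, I am very confident that this gives one trigger per spike and that the short preset offers no advantage.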